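Yeast can lose about nine tenths of their Pex7 and still import proteins into peroxisomes. With so much spare carrier, a faulty transport mutant looks healthy under the microscope, and its defect emerges when Pex7 is lowered. I take from this that an unchanged outcome may only mean that the reserve hasn't run out.

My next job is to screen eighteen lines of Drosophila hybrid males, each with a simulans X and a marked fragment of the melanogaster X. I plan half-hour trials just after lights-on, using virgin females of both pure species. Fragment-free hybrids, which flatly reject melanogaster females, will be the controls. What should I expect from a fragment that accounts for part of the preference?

I'm asking a partial change to show through an all-out response. If there is more drive than the response needs, the change will only eat into the surplus. My surplus is aversion, probably maintained by several overlapping female cues, and my fragment is the transport mutation. So I expect no courtship of melanogaster females even from a fragment that matters, and I would wrongly cross it off.

There is also something the yeast couldn't have told me: duplication carriers court even simulans females much less than fragment-free males do, possibly because of markers or the duplications themselves. My controls could make unremarkable lines look altered.

I'll replace most melanogaster females with F1 hybrids, thinning the stimulus where the yeast workers thin the carrier. Each line gets about 80 males with F1 females and 80 with simulans females, and a male counts if he courts in at least three of the 30 minutes. I'll compare the two fractions within each line. Ordinary lines should favour simulans, and I'll look for any that reverse the order.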